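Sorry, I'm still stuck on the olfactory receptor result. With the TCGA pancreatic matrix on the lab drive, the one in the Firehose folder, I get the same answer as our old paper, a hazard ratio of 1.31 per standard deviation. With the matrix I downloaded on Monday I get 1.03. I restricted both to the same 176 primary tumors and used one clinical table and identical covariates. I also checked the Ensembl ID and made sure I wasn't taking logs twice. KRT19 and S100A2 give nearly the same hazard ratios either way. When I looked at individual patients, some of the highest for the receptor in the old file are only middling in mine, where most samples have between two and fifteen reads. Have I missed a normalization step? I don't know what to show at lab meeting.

I doubt you've missed a normalization step, since your control genes agree. Most likely the pipelines assign this receptor's reads differently, which at two to fifteen reads can reorder patients enough to change a survival result. Firehose used RSEM on hg19, which shares ambiguous reads among similar genes, while current GDC STAR counts use hg38 and discard them. Olfactory receptors have many close relatives, so the old values may include borrowed reads, or the new ones may omit real ones.

1. Calculate Spearman and Pearson correlations between old and new values, and the fraction of patients on the same side of the median (chance gives about 50%). Poor agreement means they aren't interchangeable. Check that aliquots match where barcodes allow.
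2. Correlate the old receptor values with its closest paralogs and pseudogenes in the new matrix. If a relative is high in the discordant patients, it is the likely source.
3. Compare the old and new gene models, and check neighboring genes the same way. Changed exons or an overlapping transcript can alter what gets counted.
4. Check the Firehose raw counts. If they are also tiny, a few reads can reshuffle patients, and no normalization will fix that.

To settle it, inspect reads from several discordant patients in IGV, which needs controlled access. Otherwise, try an independent cohort such as CPTAC, or receptor-specific qPCR on tumors you can obtain.

At lab meeting, show the old versus new scatterplot with the agreement statistics, the raw counts, and both hazard ratios with confidence intervals beside KRT19 and S100A2. You can say that you reproduced the published result, but it depends on how a barely detected gene is quantified and is currently unconfirmed.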